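When a marker vanishes, has the thing it marks vanished too? In the worm C. elegans, germ cells lacking two RNA regulators enter meiosis, the division that makes eggs and sperm, without showing its standard marker. Nobody knows why. That stain suggests total failure, while nuclear shape and two other markers agree that entry occurred. Any experiment that makes one sign compulsory risks mistaking its loss for the loss of a whole process.

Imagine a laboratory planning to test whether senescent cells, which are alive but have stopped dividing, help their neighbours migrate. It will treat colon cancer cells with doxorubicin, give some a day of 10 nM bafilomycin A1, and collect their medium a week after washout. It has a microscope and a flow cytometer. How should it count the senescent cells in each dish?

The tempting choice is a single customary sign, and such signs become unsafe when a treatment reaches the machinery behind them. Here that sign is SA-β-gal, a blue stain produced by an enzyme in lysosomes, the compartments that bafilomycin inhibits. The worms offer only a pattern, but the outcome in these cancer cells is known. Staining is almost absent a week after the pulse, probably because the enzyme stays disrupted, though the cells otherwise look senescent. Any effect of their medium would be credited to the wrong cells.

The laboratory should define senescence without the stain. It can count cells with more than four genome copies by cytometry, then image sister wells for enlarged cells that carry the arrest protein p21 and take up no EdU, a label for DNA copying, over 24 hours. The imaging needs validating locally, but it covers arrested cells whose DNA content is ordinary.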